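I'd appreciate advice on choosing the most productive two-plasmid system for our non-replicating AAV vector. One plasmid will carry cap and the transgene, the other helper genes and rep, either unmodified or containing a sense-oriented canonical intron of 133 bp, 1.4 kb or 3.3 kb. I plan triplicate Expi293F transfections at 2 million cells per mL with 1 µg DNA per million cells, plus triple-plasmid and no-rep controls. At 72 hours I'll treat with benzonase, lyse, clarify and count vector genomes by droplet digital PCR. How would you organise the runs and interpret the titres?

I'll follow the genome from plasmid to droplet. It first needs Rep to excise, replicate and package it, so I wonder whether the intron, especially at 3.3 kb, could leave cells short of Rep. Human cells routinely splice introns that long, and transcribing one adds only a minute or two. Splicing would have to be substantially impaired to limit yield, since production tolerates reduced Rep78/68 well. The larger plasmid also supplies roughly a fifth fewer copies per microgram, which is a modest handicap.

Once packaged, the genome stays in the cell or escapes into the medium, so I would lyse the whole culture to collect both. Unpackaged plasmid travels with it and carries the same PCR target. Benzonase cannot reach intracellular DNA before lysis, but it keeps working after mild detergent lysis, and the usual DNase step before opening the capsids removes more. The no-rep control measures surviving input DNA, and a background of a few percent would not change the ranking.

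I would run all six conditions side by side from one culture on each of three days, keeping total DNA at 2 µg/mL and the molar ratio constant across the two-plasmid systems. I would use one transgene amplicon and report genomes per mL of culture, also expressed relative to that day's triple transfection. I expect the intron versions to yield broadly as well as unmodified rep, and titres well above background can be ranked at face value. Among ties, I would favour the longer intron, because an oversized rep-cap recombinant is harder to package, then confirm the winner's full-capsid fraction and potency.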